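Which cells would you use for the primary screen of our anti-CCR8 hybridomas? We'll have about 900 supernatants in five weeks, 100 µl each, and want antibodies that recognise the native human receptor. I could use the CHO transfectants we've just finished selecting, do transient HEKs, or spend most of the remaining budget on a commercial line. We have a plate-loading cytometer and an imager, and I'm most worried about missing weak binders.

I'd use your CHO stables on the cytometer, provided they stain well. Selection only establishes antibiotic resistance, so a fresh pool may include dim and negative cells that hide weak binders. Check surface CCR8 now with a validated antibody against parentals. One tight, bright peak is fine. If staining is broad, sort the brightest tenth, expand and restain before screening.

Mix them with dye-labelled parentals, about 25,000 of each per well, for an internal control. Use 30 µl neat supernatant for an hour on ice, quick cold washes and a PE anti-IgG Fc secondary. Call hits generously, looking for a positive tail as well as a median shift, and keep those hybridomas growing.

Confirm on transient HEKs against mock transfectants, then on activated human Tregs for native recognition. HEKs make the better primary screen if your CHOs stay dim or were the immunogen, which would give heavy anti-CHO background. I'd only buy a line if both express poorly.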